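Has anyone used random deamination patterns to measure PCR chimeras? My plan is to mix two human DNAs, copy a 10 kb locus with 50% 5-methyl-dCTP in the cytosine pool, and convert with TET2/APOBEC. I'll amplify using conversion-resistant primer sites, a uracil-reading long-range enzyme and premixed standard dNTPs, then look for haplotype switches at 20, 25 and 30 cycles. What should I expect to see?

Best answer: Possibly empty lanes. Your design drops an ingredient once its intended job is finished, and assumes that the long, much-altered molecules will then behave like any other template. They can instead give little or no complete product. This is an observed behaviour with no settled explanation.

For you, that could mean too few full-length molecules to score at any cycle number. Finding hardly any switches in that material would be no evidence that your PCR rarely makes chimeras.

Keep 5-methyl-dCTP in the mix for the post-conversion PCR. It can make otherwise unproductive 10 kb templates amplify efficiently, and it pairs with G, so it won't erase the patterns you are tracking. Get separate nucleotides and try 100 µM of it with 100 µM dCTP and 200 µM each of the other three, after checking that your enzyme incorporates it. The evidence is thin and gives no figure for the improvement, so run the premix next to it. Confirm a full-length band on a gel before sequencing, and if you get one with the additive, use that recipe throughout your cycle series.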